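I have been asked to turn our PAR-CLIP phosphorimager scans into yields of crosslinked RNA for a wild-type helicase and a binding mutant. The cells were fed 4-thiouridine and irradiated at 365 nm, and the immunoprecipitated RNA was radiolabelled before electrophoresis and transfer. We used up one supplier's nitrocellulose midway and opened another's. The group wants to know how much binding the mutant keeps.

Simply counting the bands would treat every count as crosslinked. But nitrocellulose can retain non-crosslinked RNA whatever the detector, and products differ, with low-contamination ones sometimes holding more. Background approaching a tenth of a normal signal, occasionally a fifth or more, could pass for residual binding. Those sizes come from limited biotin-based evidence, so I need my own.

Above all, each protein needs an unirradiated partner from the same number of cells. I'll run the pairs together, split across both membranes, and measure the excision region on one unsaturated scan. After subtracting local background, I'll divide irradiated by unirradiated counts. The reciprocal estimates the UV-independent share.

Ratios under roughly five deserve attention. A control that drops on the other product implicates the membrane, whereas two faint lanes suggest little crosslinking or recovery. I'll check contamination separately through foreign reads.

Such background generally leaves eCLIP enrichment intact, but our protocol lacks input normalization. Before rejecting any data, I'll compare libraries across membranes, using replicate agreement as my yardstick.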